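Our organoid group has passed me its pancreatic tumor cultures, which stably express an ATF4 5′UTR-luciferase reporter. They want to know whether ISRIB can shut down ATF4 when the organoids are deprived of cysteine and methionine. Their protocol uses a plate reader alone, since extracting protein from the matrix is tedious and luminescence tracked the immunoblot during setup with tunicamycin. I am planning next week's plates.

I will have to extract protein anyway. In HEK293T cells, this deprivation gives a weak reporter response that ISRIB can wipe out with ATF4 itself only partly lowered, despite agreement under tunicamycin. Whether organoids behave likewise is something I must check.

I'll plate enough for simultaneous luminescence and immunoblots in full and depleted medium, with and without ISRIB, keeping tunicamycin as a reference. Each assay gets its own inhibition value, (depleted − depleted with drug)/(depleted − full), as long as induction stands clear of the scatter. Only the immunoblot can justify saying that ATF4 is shut down.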